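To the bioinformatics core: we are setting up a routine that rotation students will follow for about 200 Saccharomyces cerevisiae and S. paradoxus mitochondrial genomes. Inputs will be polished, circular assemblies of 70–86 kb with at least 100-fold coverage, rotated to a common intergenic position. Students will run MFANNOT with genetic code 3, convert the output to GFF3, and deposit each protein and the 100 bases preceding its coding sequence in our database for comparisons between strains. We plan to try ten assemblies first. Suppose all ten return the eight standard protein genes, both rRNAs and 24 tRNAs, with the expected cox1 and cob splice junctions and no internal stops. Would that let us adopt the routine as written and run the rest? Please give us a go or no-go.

The proposed pilot would settle a good deal. Polished assemblies at 100-fold coverage with intact reading frames leave little concern about frameshifts, and rotation to an intergenic position prevents genes from being split at the ends. Code 3 correctly reads TGA as tryptophan, CTN as threonine and ATA as methionine. Intron content varies between strains, but correct cox1 and cob junctions in ten assemblies would be reasonable evidence that it is handled.

The deposited records also depend on exactly where each coding sequence begins. A very strict rule for choosing starts can skip a real one and truncate the protein, whereas a permissive rule can extend the protein into its leader. These genomes are more exposed to extension, because code 3 allows ATA as an initiator and yeast mitochondrial leaders are extremely rich in A and T. Frequent TAA stops limit the length of such extensions, and MFANNOT's use of homology may prevent them, but neither guarantees the correct codon when several candidates lie close together.

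A start misplaced by a few codons would pass every listed test, with the same gene count, the same junctions and no internal stops. It would nevertheless alter both the protein's amino terminus and the 100-base upstream window, and inconsistent choices could look like differences between strains. This is a risk rather than a demonstrated fault, but the pilot as described cannot detect it.

The decision is no-go as written, with high confidence that the acceptance criteria are insufficient. Add a scripted comparison of each of the eight start positions with the aligned, curated reference gene for that species, holding disagreements for review before proteins and upstream sequences are extracted. Once the 80 pilot starts agree or have been resolved, run the rest with that step retained.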